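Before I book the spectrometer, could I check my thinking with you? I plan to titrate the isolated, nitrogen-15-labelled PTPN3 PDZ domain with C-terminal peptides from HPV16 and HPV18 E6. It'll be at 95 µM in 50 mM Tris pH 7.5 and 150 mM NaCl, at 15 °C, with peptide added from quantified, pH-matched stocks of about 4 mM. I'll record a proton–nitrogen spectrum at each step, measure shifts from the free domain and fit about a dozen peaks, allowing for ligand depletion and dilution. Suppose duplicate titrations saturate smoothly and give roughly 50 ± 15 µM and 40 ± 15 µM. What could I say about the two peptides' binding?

You could say that both peptides bind with moderate affinity, in the tens of micromolar, and that you can't distinguish them under these conditions. The gap is 10 µM, with a combined uncertainty of roughly 20 µM, so I wouldn't call HPV18 tighter, though a difference of up to about twofold could be hidden.

I did wonder whether the domain might associate with itself and compete with the peptides. But 95 µM is only about 1 mg/mL, which is modest for a small domain in 150 mM salt. An appreciable fraction would have to associate in a way that blocks the groove, and nothing you describe suggests that. Both titrations also use the same protein concentration, so any such competition would weaken both apparent affinities similarly and preserve the comparison.

The design suits these numbers, too. Your protein is about twice the dissociation constant, which a depletion fit handles well, and five or six equivalents gives roughly 90% saturation. If the same groove residues shift with both peptides, that also supports a shared site. I'd book the time.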